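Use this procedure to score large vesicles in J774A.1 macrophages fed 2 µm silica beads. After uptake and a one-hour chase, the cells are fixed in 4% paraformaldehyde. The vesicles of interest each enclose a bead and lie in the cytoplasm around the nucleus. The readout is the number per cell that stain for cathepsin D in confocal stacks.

Detergent can strip large extracellular vesicles from a fixed cell's outer surface, lowering counts. These vesicles are phagosomes held within fixed cytoplasm, so routine staining is appropriate.

1. Apply 0.1% Triton X-100 in PBS for 10 minutes at room temperature, because antibodies must cross both plasma and phagosomal membranes.
2. Wash and block with 5% serum to reduce background.
3. Add primary and then secondary antibody, including an isotype control to judge nonspecific signal.
4. Count positive phagosomes throughout each stack, since they lie at different depths.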